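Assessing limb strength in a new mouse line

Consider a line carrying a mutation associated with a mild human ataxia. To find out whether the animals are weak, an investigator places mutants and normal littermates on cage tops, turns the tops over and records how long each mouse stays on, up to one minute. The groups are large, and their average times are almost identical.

Such times can arise from quite different behaviours. Healthy mice roam, while impaired mice may cling motionless, secured by hind paws and tail. Serious weakness can therefore escape detection at any sample size. Score movement, paw hooking and tail wrapping from video, then suspend each mouse from a 3 mm rod over padding for three 60-second trials. Record falls, hindquarter lifting and travel, counting arrival at an end post as success. The rod also taxes coordination, and its supporting evidence is limited to one line, so verify that practised controls succeed.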